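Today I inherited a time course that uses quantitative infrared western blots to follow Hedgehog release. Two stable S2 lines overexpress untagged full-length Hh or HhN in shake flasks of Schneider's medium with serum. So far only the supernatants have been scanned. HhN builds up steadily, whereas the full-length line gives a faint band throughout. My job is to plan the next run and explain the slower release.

Every mature Hh molecule in that band consumed cholesterol during self-cleavage, and S2 cells cannot make sterols. Serum may fall short, so slow release could mean that precursor is stranded inside. I will give both lines 1× water-dispersible cholesterol for five days before induction and throughout sampling, keeping unsupplemented flasks alongside. From lysate bands near 20 and 45 kDa, I will calculate processed/(processed + precursor). If supply was limiting, this fraction and Hh release should rise without HhN release rising. The evidence comes from luciferase fusions, so I must verify the benefit for untagged protein.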